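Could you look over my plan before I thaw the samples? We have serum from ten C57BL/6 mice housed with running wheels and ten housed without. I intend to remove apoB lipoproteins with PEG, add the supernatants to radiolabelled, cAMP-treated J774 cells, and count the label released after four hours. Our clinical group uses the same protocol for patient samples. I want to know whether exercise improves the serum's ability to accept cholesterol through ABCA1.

Reading the stimulated total as ABCA1 activity, as people do with patient samples, could overstate it severalfold here. With mouse serum, expect ABCA1 to supply about 1 percentage point (range 0-2) of a 10-12% total. Mature HDL collects cholesterol mainly by other routes.

Run every serum with and without cAMP, at least in triplicate. Remove each condition's serum-free blank, subtract untreated from treated efflux, and compare those differences using mice as replicates. The one-point expectation rests on limited evidence, so check it in a pilot and set your replication accordingly.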